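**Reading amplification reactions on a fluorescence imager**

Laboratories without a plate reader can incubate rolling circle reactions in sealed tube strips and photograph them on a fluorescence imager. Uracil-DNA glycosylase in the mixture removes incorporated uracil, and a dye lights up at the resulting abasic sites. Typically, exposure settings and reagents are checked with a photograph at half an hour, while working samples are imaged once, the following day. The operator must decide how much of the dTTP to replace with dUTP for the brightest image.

Base this decision on a next-day photograph. Heavy substitution looks best for approximately the first 100 minutes, but substitution below about 2% can ultimately outshine it, so the half-hour image favors the wrong tube.

Prepare a strip with 0, 0.5, 1, 2, 10 and 100% replacement, leaving the combined concentration unchanged. Photograph it periodically through the working incubation at one unsaturated exposure. Select the tube with the greatest final intensity above the dUTP-free tube. Expect an optimum near 1%, but let the strip decide, since that estimate rests on limited evidence.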